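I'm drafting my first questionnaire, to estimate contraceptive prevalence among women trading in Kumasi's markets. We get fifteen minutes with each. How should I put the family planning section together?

I'd adapt the DHS women's questionnaire, and ask about current use one method at a time. A single "are you using anything?" filter can miss modern as well as traditional users, perhaps because women don't think of an implant, an earlier injection or counting days as doing something now. This may not hold everywhere, so check by recording that answer separately before the list.

Ask age, partnership status and pregnancy first. Then, whatever she has volunteered, ask every nonpregnant woman yes or no for use in the past month of sterilisation (hers or his), implants, IUD, injectables, pills, condoms, emergency pills, breastfeeding as contraception, rhythm, withdrawal and anything else. Follow with implant insertion or last injection date, source and recent sexual activity. Allow about six minutes, and keep pregnant women in your denominator, usually ages 15 to 49.

Use female interviewers and somewhere out of earshot of neighbouring stalls. Pilot the Twi version with about 20 traders, noting the local names for methods.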